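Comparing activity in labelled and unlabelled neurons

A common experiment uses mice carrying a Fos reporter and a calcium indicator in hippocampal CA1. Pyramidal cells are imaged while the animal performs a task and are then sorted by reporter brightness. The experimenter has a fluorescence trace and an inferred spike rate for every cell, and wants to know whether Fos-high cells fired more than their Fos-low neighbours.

A direct comparison of those rates will probably understate Fos-high firing. In slices, Fos-induced CA1 pyramidal cells produce less calcium signal per action potential than non-induced cells, although their kinetics and intrinsic electrophysiology are similar. Shared inference settings turn that deficit into missing spikes, however many cells are sampled.

Equal inferred rates therefore suggest that Fos-high cells fire more, or in a different pattern. A Fos-high excess is probably larger than it appears, while a deficit is ambiguous.

To obtain a number, image neighbouring cells of both types under current clamp, using your own indicator and expression method, and trigger known spike counts, including bursts. Calculate g, the integrated ΔF/F per spike in Fos-high cells divided by that in Fos-low cells. If responses are roughly linear, divide the in vivo high-to-low ratio of integrated ΔF/F per second by g to estimate the firing ratio. Propagate uncertainty across animals.

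No standard value of g exists. The slice evidence is limited to one reporter line, so the direction remains a working expectation in behaving animals.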